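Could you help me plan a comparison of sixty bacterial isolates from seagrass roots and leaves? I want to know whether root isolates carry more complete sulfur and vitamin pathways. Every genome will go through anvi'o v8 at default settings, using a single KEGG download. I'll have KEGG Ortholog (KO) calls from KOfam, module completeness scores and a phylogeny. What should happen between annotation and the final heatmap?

You can use the module scores as they come. KO lists need an extra cleanup when the annotator accepts unfiltered hits to KOfam profiles with no bit score threshold. MicrobeAnnotator v2.05 does that, and the resulting weak calls raise scores and complete some short modules. Anvi'o v8 skips those profiles at its defaults, so your run will produce no such calls to remove.

1. Check assembly completeness and contamination as you normally would, since a missing stretch of genome can look like a missing pathway.

2. Build a contigs database for each isolate and run anvi-run-kegg-kofams with the same KEGG data throughout. Record the version, settings and database snapshot.

3. Leave the built-in recovery of near misses switched on. For a protein with no annotation, it gathers hits that fall below their thresholds but meet relaxed score and e-value limits, and assigns a KO when they all name the same one. You don't need to repeat this yourself. It helps most often in poorly studied families, although the added calls are less well supported than standard ones.

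4. Run anvi-estimate-metabolism on all sixty genomes, using the same definition of completeness for each, and export the module matrix.

5. Select the sulfur and vitamin modules, order the isolates by your phylogeny, and label them by root or leaf origin. Compare individual modules, and look at whether a difference recurs across lineages or belongs to one clade.

6. If a headline difference rests on a short module or a recovered near miss, examine the protein's alignment to references, its conserved domains and the genes around it. Describe the findings as predicted capacity, because annotation doesn't demonstrate enzyme activity.

Go ahead with the default run and draw the heatmap from its matrix, with no extra filtering.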